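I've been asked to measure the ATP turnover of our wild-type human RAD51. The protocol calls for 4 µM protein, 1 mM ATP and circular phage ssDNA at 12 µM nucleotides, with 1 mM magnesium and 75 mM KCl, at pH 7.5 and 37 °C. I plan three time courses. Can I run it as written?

There is just one level of activator here, and a level chosen to force assembly can lie beyond the one that works best. Certain light-reactive peptides polymerise less well when acidified to make them assemble more strongly, probably because they pack wrongly. If my DNA were similarly overdone, I'd report too low a turnover.

That requires surplus DNA, though. Human RAD51 is most active near three nucleotides per protomer, and well above that it can look like a variant nearly twofold slower. Dividing 12 by 4 gives exactly three, and the DNA type, buffer and temperature are those for which that ratio is established. The ingredient in abundance is ATP, which follows ordinary saturation over this range.

The protocol stands. I'll run the three time courses and divide each steady-state slope by 4 µM.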